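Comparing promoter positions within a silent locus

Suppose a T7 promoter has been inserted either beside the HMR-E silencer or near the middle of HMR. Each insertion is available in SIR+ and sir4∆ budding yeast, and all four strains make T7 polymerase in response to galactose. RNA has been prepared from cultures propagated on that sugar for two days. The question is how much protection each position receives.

A ratio taken from these preparations could wrongly suggest that both sites are nearly open. Silencing leaks during lengthy polymerase exposure, reducing apparent protection from roughly two orders of magnitude to two- or threefold.

Instead, establish fresh cultures in 2% raffinose and induce during exponential growth with 2% galactose. Withdraw cells beforehand and at doubling intervals from half an hour to eight hours. For each position, divide normalized reporter abundance in sir4∆ by that in SIR+. Compare positions at about two hours, provided the unsilenced strains have responded strongly and their partners remain close to background.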